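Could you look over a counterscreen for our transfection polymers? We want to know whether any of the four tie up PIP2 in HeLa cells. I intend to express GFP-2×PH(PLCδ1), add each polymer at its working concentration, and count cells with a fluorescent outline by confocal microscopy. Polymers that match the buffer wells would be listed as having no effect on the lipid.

Add wells with partly depleted PIP2 before clearing any polymer. In budding yeast, the known PIP2 binder neomycin would pass your counterscreen, as normal cells keep their outlines. It does reduce labeling once PIP2 has been lowered. Whether polymers in HeLa cells behave similarly needs checking.

I would first try inducible myristoylated p110α, which converts PIP2 to PIP3, alongside a kinase-dead version. Verify that the active enzyme partly lowers labeling in your line, because the yeast arrangement may not transfer.

Treat each population with buffer, each polymer, and neomycin. Titrate the neomycin, as 5 mg/mL for five hours is a yeast condition. Compare the percentage of outlined cells against buffer for the same construct, both including and excluding propidium iodide-positive cells. A difference that disappears on exclusion suggests lysis. If even neomycin does nothing, examine induction and cell integrity before trusting a negative.

Any polymer that strips live kinase-dead cells can be followed without depletion. One that acts only in depleted cells might bind PIP2 or disturb membranes, so keep it off your cleared list and send it for binding and lipid measurements.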